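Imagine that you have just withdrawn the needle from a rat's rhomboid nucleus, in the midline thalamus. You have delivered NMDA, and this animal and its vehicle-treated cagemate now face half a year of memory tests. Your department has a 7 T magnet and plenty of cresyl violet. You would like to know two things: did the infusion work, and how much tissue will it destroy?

You can answer the first question today. Put the rat in the magnet at one hour and collect a T2-weighted series. A good infusion shows a crisp bright patch, as big as it will get. A failed one looks much like the cagemate, with hardly anything beside the needle track. Add up the bright areas and multiply by the slice spacing, and you have your screening measure.

Does that answer the second question? No, because you are seeing oedema, much of it in tissue that will survive. The patch is typically five times the eventual lesion, and the ratio is too erratic to divide out.

So, at the end, stain for NeuN, which marks neurons. Trace the zone lacking them on every fourth 40 µm section from a random start, and multiply the summed area by 0.16 mm. With cresyl violet, glia disguise the edge. At low power you would recover about half, and after six months even less.

Not every lab finds this pattern, so compare scans and both stains in your first animals before trusting a cutoff.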